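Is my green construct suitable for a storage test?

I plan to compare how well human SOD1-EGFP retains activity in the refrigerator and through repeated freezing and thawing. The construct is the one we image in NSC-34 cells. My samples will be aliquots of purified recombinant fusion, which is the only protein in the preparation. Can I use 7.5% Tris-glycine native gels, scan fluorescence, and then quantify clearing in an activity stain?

Yes, that construct suits the job. The tag becomes a problem when NSC-34 lysate is loaded on this kind of gel. Lysate contains mouse SOD1, which runs so close to the EGFP fusion that its clearing can be counted as the fusion's. Your aliquots contain only the purified fusion, so there is no host activity to miscount.

Load equal amounts from each storage condition, together with a reference sample. A short dilution series will help you choose a load at which clearing still responds to the amount of enzyme. Use a 4.5% stacker and your 7.5% resolving gel, both at pH 8.8. Run in the cold at 4°C, starting with 30 minutes at 60 V and finishing with 2.5 hours at 125 V.

Scan the green signal, stain the same gel, and divide each band's clearing by its fluorescence. Look at the two signals separately as well, since storage can affect the fluorescent tag too. Go ahead with your EGFP preparation.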